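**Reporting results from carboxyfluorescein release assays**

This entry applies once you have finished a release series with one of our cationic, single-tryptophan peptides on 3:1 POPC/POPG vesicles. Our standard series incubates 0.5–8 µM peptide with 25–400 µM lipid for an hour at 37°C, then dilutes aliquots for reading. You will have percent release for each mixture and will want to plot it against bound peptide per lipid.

Obtain the binding axis from tryptophan spectra. Fitting equal-release doses against lipid concentration, called equi-activity analysis, gives only apparent binding parameters, however good the line. Its partition coefficient can be severalfold higher than the spectral one, enough to make a mostly free peptide look mostly bound. This may be because release reflects irreversible events after binding. The gap is not established across peptides, so compare both values for yours and never apply a stock correction.

1. **Recreate the incubations with dye-free vesicles.** Span both concentration ranges before dilution, since those are the conditions under which the peptide acted. Keep buffer, temperature and time the same.
2. **Collect full emission spectra, exciting at 280 nm.** Stir and allow the full hour, because equilibration can be slow. Subtract matching vesicle blanks to remove background.
3. **Fit a known peptide concentration in buffer with one log-normal band.** This calibrates free peptide, which normally peaks around 355 nm.
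4. **Fit every mixture with two log-normal bands.** Lock the free band's position and width, and let its amplitude vary. Let the bound band's amplitude, position and width float, which removes the need for a fully bound standard.
5. **Convert amplitudes to concentrations.** Free peptide F equals the standard's concentration multiplied by the sample's free amplitude over the standard's amplitude. For total peptide P and lipid L, bound peptide per lipid is x = (P − F)/L. The partition coefficient is K = xW/F, with W = 55.3 M and F in molar units.
6. **Interpolate between mixtures.** A single K can distort the plot, because K may vary non-monotonically with both P and L.
7. **Validate the result.** Expect buried tryptophan near 330–335 nm. Without a shift, the bands cannot be separated. Require x between zero and P/L, and run dynamic light scattering on these mixtures, since aggregation depends on concentration.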